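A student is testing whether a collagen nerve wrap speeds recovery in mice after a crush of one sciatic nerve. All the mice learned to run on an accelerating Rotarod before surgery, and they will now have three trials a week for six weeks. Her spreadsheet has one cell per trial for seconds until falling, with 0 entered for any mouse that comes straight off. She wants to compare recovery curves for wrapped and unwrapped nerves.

**Question 1. What could a 0 in this sheet mean, and why does it matter?**

The mouse either could not stay on or did not try. Training does not rule out the second possibility. If a fraction p refuse regardless of ability, scoring them as zero multiplies the mean, and the difference between groups, by (1 − p). Refusal by a quarter of the mice therefore hides a quarter of any benefit, and it usually widens the scatter. Deleting all zeros would flatter recovery by removing the weakest mice.

**Question 2. What should she do at the rod?**

She should record whether each mouse tried, separately from its time. A sciatic crush spares the forelimbs, so she can define an attempt in advance as grasping with the forepaws and working to stay on. An operator blind to treatment films each placement and makes this judgment first.

A mouse that tries but cannot support itself is coded as unable and gets 0 s. One that tries and falls later gets its time. One that jumps, lets go without effort or never grasps gets a rest and up to two retries, with checks for pain, illness and ability to grip a cage lid. If it still makes no attempt, she codes refusal and leaves the time blank. She also logs grasp, hindlimb stepping, retries, weight and an independent walking score.

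**Question 3. How should she analyze and check the results?**

Her rule, written before testing, should average attempted trials within each session, including inability zeros, and treat sessions without attempts as missing. She reports refusals by group and week. Because impairment may prompt refusal, she reruns the analysis with refusals as zeros and states whether the conclusion changes.

The grasp criterion is unvalidated, so a second blinded rater should code the videos, especially zeros from mice that walk well. Late declines should be compared with weight. A pilot will show how often her mice refuse, and hence how many she needs and whether walking should remain the primary outcome.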